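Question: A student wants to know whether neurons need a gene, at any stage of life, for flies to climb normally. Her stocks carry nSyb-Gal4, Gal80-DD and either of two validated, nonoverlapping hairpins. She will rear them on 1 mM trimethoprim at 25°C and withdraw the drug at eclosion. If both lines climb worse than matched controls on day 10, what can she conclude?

Model answer: The design includes a nominally silent period, and systems that are switched off often keep working. Plant cells given a hormone-responsive luciferase gene make the enzyme without hormone, and its overnight accumulation probably hides later induction. Likewise, trimethoprim-stabilized Gal80-DD only partly represses this driver at 25°C, so her flies may suffer knockdown while developing.

That misleads only if the conclusion depends on when the damage occurs. Her question covers any stage of life, and early knockdown is still knockdown of that gene in neurons. She can proceed unchanged and conclude that normal climbing requires the gene in neurons at some point.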